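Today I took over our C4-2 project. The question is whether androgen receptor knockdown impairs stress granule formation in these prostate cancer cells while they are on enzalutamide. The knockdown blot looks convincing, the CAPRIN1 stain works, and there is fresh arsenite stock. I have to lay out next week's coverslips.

Each coverslip will be a snapshot of how many cells have crossed the assembly threshold so far. Enzalutamide brings that threshold down, enough that about 20 µM arsenite should succeed where it would fail alone. Cells depleted of AR get there too, just later. If I push beyond 100 µM or so, as the standard recipe does, I'll erase their handicap.

My first batch therefore goes to finding the dose. It needs ten control-siRNA conditions: a day of vehicle or 10 µM enzalutamide, crossed with an hour of arsenite at 0, 10, 20, 50 and 100 µM. I want the first dose showing distinct foci with the drug, while both single treatments resemble untreated cells.

The second batch compares knockdown with control under that pairing. I'll pull coverslips at 30 and 60 minutes to catch the lag, and at 75 to see it close. If that happens, I'll write "delayed" in the summary. I can't assume that numbers from one line and one siRNA transfer, so I'll watch my controls' pace and order another siRNA.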